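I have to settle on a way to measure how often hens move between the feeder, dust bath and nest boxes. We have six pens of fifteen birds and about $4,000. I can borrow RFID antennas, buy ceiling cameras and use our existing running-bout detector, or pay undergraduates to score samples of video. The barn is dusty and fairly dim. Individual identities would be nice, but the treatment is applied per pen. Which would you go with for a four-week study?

I'd buy inexpensive ceiling cameras and pay undergraduates to score samples. Your treatment is applied per pen, so moves per hen per hour will answer the question, and people cope well with dim, crowded footage. Skip the running-bout detector, because hens mostly walk between resources and it would miss those trips or catch only fragments.

Allow roughly $1,200 for six dust-sealed infrared cameras, a recorder and storage, $2,300 for about 150 hours of scoring, and $500 in reserve. Record throughout the light period, then score six ten-minute windows per pen on two days each week. That gives 48 hours of video, affordable at up to three hours of work per hour of footage. Use the same windows for every pen, spread across the day to catch morning laying and dust bathing around midday and afternoon.

Count a move when a hen spends at least five seconds at a different resource from her last, however slowly she gets there. Have scorers spot arrivals and rewind to find the origin. Keep them blind to treatment where possible, and double-score 10%. Pilot one pen first to check visibility, scoring time and whether the windows catch enough moves. Wipe the lenses at least twice a week, since dust and cobwebs glare badly under infrared.

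RFID becomes the better choice if individual differences matter or moves prove too rare to sample, provided you can borrow readers and antennas for all 18 or more locations. It runs continuously and tolerates dust and darkness, but works best at narrow entrances and misses birds crowded around open feeders or baths. Check it against a few hours of video, and allow several days for the hens to get used to leg tags.

With two treatments, you have only three pens each, so extra scoring will add little power once each pen is well estimated. A few baseline days before treatment starts are likely to help more.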